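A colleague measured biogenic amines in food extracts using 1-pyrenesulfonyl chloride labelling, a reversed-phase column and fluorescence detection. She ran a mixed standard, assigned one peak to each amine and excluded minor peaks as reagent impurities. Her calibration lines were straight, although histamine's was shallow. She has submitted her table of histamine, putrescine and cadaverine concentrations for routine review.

The discarded peaks stand out, because this reagent can turn histamine into three widely separated products of equal, doubly labelled mass. All show excimer fluorescence. One peak per compound suits the linear amines, but straight calibration lines cannot establish it for histamine.

As reports are few, she should verify the count with histamine alone, checking the full run against a reagent blank for excimer peaks that scale with concentration. One may hide in cadaverine's tail and raise that value. She should resolve those two to at least 1.5, rerun standards and extracts, and recalculate using histamine's combined areas.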